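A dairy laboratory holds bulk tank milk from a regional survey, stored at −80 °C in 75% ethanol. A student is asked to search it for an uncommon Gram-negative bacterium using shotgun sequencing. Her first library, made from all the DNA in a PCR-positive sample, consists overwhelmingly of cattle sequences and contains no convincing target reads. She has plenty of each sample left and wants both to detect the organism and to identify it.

**Question 1. What should she change, and does the preservative allow it?**

She should selectively lyse the host cells and digest their DNA before extracting the bacteria. At present, cattle DNA crowds out the target. It seems reasonable to fear that ethanol would let the nuclease destroy bacterial DNA too, but depletion can work on such milk, even for a Gram-negative organism at a few dozen cells per mL. It is therefore the better first choice.

**Question 2. How does she get from a frozen tube to an identification?**

She thaws and mixes the sample, then pellets 4 mL, equivalent to 1 mL of milk, at 16,000 × g. After removing the supernatant completely, she resuspends in 200 µL of PBS. She follows HostZERO, finishing depletion before 3 minutes of bead beating at 50 Hz in a precooled mill. If the DNA is below 2 ng/µL, she puts a fixed 50 µL into TruSeq Nano preparation.

She classifies reads with Kraken2, confirms hits with BLAST and maps them to candidate genomes. The best match has the fewest SNPs per covered base. Brucella needs around 1,000 reads for species and 4,000 for a strain or close relative. For other genera, she finds the requirement by subsampling a known isolate's reads.

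**Question 3. What must she check before processing the whole survey?**

Ethanol tolerance rests on a single species and kit, and recovery may be incomplete. She should pilot depleted and undepleted portions, with unspiked milk and milk spiked before preservation. Target reads per million must rise and clearly exceed background. Multiplying that rate by the planned depth in millions predicts her target read count.

She also sequences each kit's blanks, because a rise in Pseudomonadaceae, for example, may reflect reagent contamination. Finally, she reserves undepleted material if Staphylococcaceae, Moraxellaceae, rare families or resistance genes matter, since these can decline.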